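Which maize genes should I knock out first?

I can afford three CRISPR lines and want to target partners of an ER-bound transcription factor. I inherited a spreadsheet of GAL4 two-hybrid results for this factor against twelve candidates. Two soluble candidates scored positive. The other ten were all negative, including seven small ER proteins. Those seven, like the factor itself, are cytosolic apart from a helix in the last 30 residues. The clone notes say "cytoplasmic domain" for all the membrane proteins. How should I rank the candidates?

Each entry in a sheet like this records whether two particular fusion constructs let yeast grow. Whoever built yours probably removed the membrane helices to help the fusions reach the nucleus. For tail-anchored proteins, that can also remove the binding surface or the positioning needed for binding. Your seven small proteins are therefore unresolved, and ranking now could discard the best targets. Intact anchored proteins can give selective results in this same assay, so retest before spending on plants.

1. Recheck the topologies and clone the factor and the seven candidates through their own stop codons, deleting nothing except any cleavable signal peptide. Make N-terminal GAL4 fusions in both bait and prey vectors. Base your ranking mainly on these.
2. Prepare counterparts ending right before the helix, reusing old clones where they match.
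3. For every pair, compare no deletion, either single deletion and the double deletion, both ways round. Record growth under histidine selection and the tougher adenine selection, and check protein levels. Retest the soluble candidates against the intact factor too.
4. Add empty vectors, an unrelated tail-anchored ER protein and, if possible, a close relative. Only anchored controls will expose generally adhesive helices.
5. Classify the pairs. Growth after double deletion means the cytosolic domains suffice. Growth only without deletions, given negative controls and expressed truncations, means the anchor region is required, though not necessarily as the contact. Growth shared with the unrelated control is suspect. No growth leaves the question open for split-ubiquitin.
6. Take selective hits into maize protoplasts for co-localization and reciprocal co-immunoprecipitation, with N-terminal tags, comparing anchored and anchorless forms.

Give your three lines to partners that survive step 6. Do not assume that all seven will turn positive. Anchor dependence is documented mainly for one transcription factor family, and the paired constructs will show whether it applies to yours.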